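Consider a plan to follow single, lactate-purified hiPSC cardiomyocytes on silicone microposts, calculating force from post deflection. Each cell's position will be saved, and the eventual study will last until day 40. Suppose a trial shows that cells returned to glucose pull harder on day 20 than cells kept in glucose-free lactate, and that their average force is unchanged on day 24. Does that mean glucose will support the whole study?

A quick yes would mistake an early lead for durability, and a steady average for steady cells. On hydrogels, such cells can be larger and stronger in glucose at day 20, yet weaken and drop out sooner than in lactate. Findings differ between labs, and on microposts this is a risk to test.

Each average includes only cells measurable that day. Let A be the geometric mean day 20 force of all starting cells. Let B be the day 20 value for just those that last, and C their final value. Then:

C/A = (C/B) × (B/A).

C/B is the change within cells, while B/A reflects which cells remain. If weak cells disappear, B/A exceeds one and can hide a real decline. You therefore need C/B together with retention, the final count divided by the starting count. Day 24 supplies neither quantity for day 40.

Track about 100 cells per medium to day 40 and compare C, C/B and retention. Choose lactate if it preserves force and cells better in two batches, and keep glucose if it does equally well or better.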